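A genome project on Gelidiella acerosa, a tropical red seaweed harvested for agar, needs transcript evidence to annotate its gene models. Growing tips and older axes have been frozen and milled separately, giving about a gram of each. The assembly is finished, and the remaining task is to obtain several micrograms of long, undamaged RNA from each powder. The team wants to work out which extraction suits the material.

Recovered RNA equals starting RNA multiplied by three fractions: what survives RNases, what separates from interfering compounds, and what is retained through handling.

CTAB/LiCl protects the second fraction at the expense of the others, because it is slow and ends in precipitation. That trade pays in brown seaweeds, where phenolics and viscous alginate defeat columns. Agar-producing reds carry fewer interfering compounds, so there is little to gain, however much polysaccharide they hold. Fast RNase inactivation and direct binding should therefore win. Expect about four or more times the RNA, generally more intact.

Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Clear it at 15,000 g for five minutes, mix the supernatant with an equal volume of absolute ethanol, and bind it to a silica RNA column. Wash with 3 M sodium acetate, then twice with 70% ethanol, spin dry, elute and treat with DNase.

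This mechanism is likely rather than proven, and few species have been examined, so confirm yield and integrity in triplicate.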